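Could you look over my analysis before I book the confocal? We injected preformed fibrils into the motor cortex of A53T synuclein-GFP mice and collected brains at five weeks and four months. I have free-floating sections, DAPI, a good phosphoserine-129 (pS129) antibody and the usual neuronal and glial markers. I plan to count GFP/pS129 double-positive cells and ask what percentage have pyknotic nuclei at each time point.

Let GFP alone decide what counts as an inclusion. A small subset lacks pS129 and often accompanies pyknotic nuclei, so requiring both signals preferentially removes dying cells. The association is only qualitative, so measure it in your sections.

1. Image DAPI, native GFP and far-red pS129, alternating NeuN, GFAP and Iba1 in the red channel on adjacent sections.
2. Set size and intensity thresholds on unseeded transgenics to exclude diffuse somatic signal and presynaptic puncta.
3. With pS129 hidden, choose fields and mark intense, compact or flame-shaped GFP.
4. Match inclusions to nuclei in three dimensions, then score pyknosis, pS129 and cell type independently, retaining unlabelled cells.
5. For each mouse, divide pyknotic inclusion-bearing cells by all inclusion-bearing cells, then split by pS129 and cell type.
6. Check negative inclusions with anti-GFP and ubiquitin staining, and support death with TUNEL.

Compare your time points within cell types. By four months, astrocytes may hold most inclusions. They far outlive inclusion-bearing neurons, so the pooled percentage could fall despite heavy neuronal loss.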